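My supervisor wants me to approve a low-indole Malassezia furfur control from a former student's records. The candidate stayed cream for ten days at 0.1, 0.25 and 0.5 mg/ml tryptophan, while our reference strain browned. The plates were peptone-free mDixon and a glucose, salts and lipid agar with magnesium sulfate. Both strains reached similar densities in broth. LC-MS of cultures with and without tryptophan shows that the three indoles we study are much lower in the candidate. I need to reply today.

Colour in these cultures arises when the yeast converts tryptophan into pigments, and the amount depends on the strain together with its nitrogen, carbon and inorganic sulfur supply. That is why a capable producer can look feeble on plain Tween 80 agar at these doses. If the records had rested on that agar, I would be pouring new plates before I replied.

They don't, though. The student used two bases that support pigmentation, including one with glucose and sulfate, and the reference browned as it should. The candidate had ten days and stayed pale on both. I have no reason to blame the medium, so I can read the result at face value.

Similar densities rule out poor growth, and the LC-MS covers the compounds we actually need to be low. I'll approve the isolate, freeze working stocks and file the culture conditions with them. I'll describe it as low in those three indoles under these conditions, since it may still make others. No further screening is needed.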